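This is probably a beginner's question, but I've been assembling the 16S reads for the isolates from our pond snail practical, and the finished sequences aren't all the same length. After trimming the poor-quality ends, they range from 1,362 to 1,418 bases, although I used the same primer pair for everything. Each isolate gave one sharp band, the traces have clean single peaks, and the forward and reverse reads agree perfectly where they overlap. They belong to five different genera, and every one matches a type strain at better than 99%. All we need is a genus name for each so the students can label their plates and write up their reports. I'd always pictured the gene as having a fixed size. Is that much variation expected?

Yes, that's entirely expected, and your sequences are fine for naming genera. The spread has two ordinary sources:

- Trimming removes a different amount from each read, because the good-quality sequence starts and ends at slightly different places in every run.
- The gene itself varies in length. It is roughly 1,500 to 1,550 bases in most bacteria, and its variable regions gain or lose bases between lineages, so the same primers give slightly different products from different genera.

A 56 base difference is too small to notice easily on a routine gel at this size. Single bands, clean peaks, agreeing reads and matches above 99% are just what you want, so there's no need to resequence or trim everything to one length.

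Go ahead and label the plates with the genus followed by "sp." For the reports, have the students record the sequence length, closest type strain, percent identity and query coverage. Remind them that the closest match isn't necessarily their species, since different species can have almost identical 16S sequences.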